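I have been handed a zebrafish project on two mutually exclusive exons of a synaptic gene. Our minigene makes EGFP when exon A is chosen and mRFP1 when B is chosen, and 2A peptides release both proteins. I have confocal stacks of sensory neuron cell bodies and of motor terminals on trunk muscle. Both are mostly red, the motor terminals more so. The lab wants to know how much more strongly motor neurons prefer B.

Most people would divide red by green and compare the two sets, since splicing happens in the nucleus and the fluorophores diffuse. But that confounds cell type with compartment. In larval fly motor neurons, such reporters can favor the dominant exon more strongly in terminals than in somata, which could produce my whole difference. That evidence covers one gene, so I must check fish myself, allowing for either direction.

First, I need somata and terminals from both cell types at fixed settings, so I can compare like with like. I also need a second minigene with the colors exchanged.

Within each cell type and compartment, I will take R1 as red/green from our original and R2 as green/red from the new construct. Detection efficiency cancels in sqrt(R1 × R2), giving the molar B:A reporter ratio.

Then I will calculate D = log2[(terminal B/A)/(somatic B/A)] per fish and average for each construct. An exon-linked shift keeps its sign, while a color artifact reverses it. Background errors could affect both constructs alike, so I will vary the subtraction. Any claim about native isoform percentages will need endogenous RNA.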